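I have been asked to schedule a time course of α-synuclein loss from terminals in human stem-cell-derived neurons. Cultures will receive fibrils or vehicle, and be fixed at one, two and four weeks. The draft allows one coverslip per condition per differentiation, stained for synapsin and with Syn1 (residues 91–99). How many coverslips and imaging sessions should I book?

Before booking, I notice that the protein's physical state will change over the weeks, while I follow it through just one site. A site that becomes progressively obstructed produces a convincing decline with no change in amount. I remember that one antibody underreads the lipid carrier ApoE when it bears sialic acid sugars, possibly because they cover its site, and this can pass for reduced secretion.

My obstruction would be the growing aggregate, since Syn1 binds right beside the fibril core. I could date depletion too early and make it too deep. That is only a suspicion in human cultures, but I cannot test it later without spare material.

I will double the coverslips and imaging time, so that every Syn1 result can be checked with an antibody against residues 130–140. Each differentiation needs both stains at every time point, including vehicle controls. I will plot intensity loss separately for each, since positive fractions can diverge badly, and call a decline depletion only where both show it.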